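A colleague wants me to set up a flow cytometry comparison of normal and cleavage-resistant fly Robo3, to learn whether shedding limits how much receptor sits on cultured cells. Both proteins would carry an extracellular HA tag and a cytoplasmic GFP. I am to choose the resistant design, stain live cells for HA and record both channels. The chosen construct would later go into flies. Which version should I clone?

Most people would reach for the Robo1 solution and trade the FNIII domains for Frazzled's first ones. In cultured cells, however, Robo3 rebuilt that way shows no change in cleavage pattern. It also ceases to bind RPTP69d detectably and, probably for that reason, gets no surface boost from this phosphatase. On a cytometer I could mistake altered regulation for an effect of shedding.

My opening move will be to estimate the cut's position from truncation standards and make small edits around it, which may or may not protect it. Each edit and wild type will be expressed with and without RPTP69d. For intact GFP-positive cells, I will subtract background and divide HA signal by GFP signal to get a relative surface fraction.

That ratio cannot tell me whether ectodomain is being released, so matching wells go to blots of supernatant and lysate, and to an RPTP69d co-IP.

I will clone the small edits and hand over only one that cuts down release while keeping both the interaction and the boost.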